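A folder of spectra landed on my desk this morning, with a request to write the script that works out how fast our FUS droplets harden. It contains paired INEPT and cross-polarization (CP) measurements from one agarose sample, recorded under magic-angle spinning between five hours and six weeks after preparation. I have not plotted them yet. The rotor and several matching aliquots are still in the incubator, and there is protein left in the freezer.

My most important choice is to let INEPT go up. A decay function would treat a real late increase as bad data. Droplets can accumulate solid while their remaining liquid protein gives stronger, narrower lines, probably because it tumbles faster.

The script will fit separate slopes over the first two days, leaving the CP intercept free because five hours is long enough for solid to appear. After that, it will plot both integrals and the INEPT linewidths independently, with intensity error bars of about 10%. CP will provide the hardening rate. I will also request a ten-week session, since flat CP does not mean INEPT has finished changing.

Not every lab sees this behavior, so our sample has to settle the question. If INEPT rises, I will measure proton and carbon transverse relaxation times on fresh and aged droplets. Dividing each area by exp(−tH/T2H − tC/T2C), with tH and tC the total transfer delays, will show whether slower relaxation explains the gain. The aliquots will go for microscopy and supernatant gels, because dissolution or proteolysis could also sharpen lines.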